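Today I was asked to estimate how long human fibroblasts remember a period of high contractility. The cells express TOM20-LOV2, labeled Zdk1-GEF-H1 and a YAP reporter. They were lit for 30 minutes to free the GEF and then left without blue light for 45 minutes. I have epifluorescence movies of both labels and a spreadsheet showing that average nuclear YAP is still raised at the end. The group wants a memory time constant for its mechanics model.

I can only call this memory if GEF-H1 actually left the cytosol. LOV2 switches back in tens of seconds, but the unmodified anchor is prone to aggregation and may never retrieve much of its cargo. Fitting the spreadsheet could turn ongoing stimulation into a memory constant.

So I will start with the GEF channel. For each cell, I will take the minimum intensity in a patch avoiding the nucleus and crowded mitochondria, correct for bleaching, and compute R = (F_lit − F_end)/(F_lit − F_base) from the peak, last and baseline readings. I will also look for clumps and visible return to mitochondria. Only cells that recapture get a YAP fit, timed from their cargo's return, with rate and plateau free. I will list how many I exclude.

If hardly any qualify, these movies cannot supply the constant. I would then request an anchor with moxBFP between coiled-coil linkers, separating TOM20 from LOV2, and at least twice the cells we need, since about half may fail even then. That estimate rests on one cell line, so we would pilot it in our fibroblasts.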